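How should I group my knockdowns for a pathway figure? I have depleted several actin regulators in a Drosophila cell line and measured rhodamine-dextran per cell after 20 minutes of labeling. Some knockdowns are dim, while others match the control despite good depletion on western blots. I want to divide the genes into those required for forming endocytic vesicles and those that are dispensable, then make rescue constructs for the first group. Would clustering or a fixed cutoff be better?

Neither will give you those categories from these data. Fly cells can return over a third of internalized fluid to the medium within about five minutes, so a 20-minute signal reflects retention as well as vesicle formation. Disrupting actin can slow both directions, as Latrunculin A does. A knockdown that halves entry could therefore look normal, while a dim one could have normal entry and faster exit. A good blot cannot distinguish these possibilities.

Get separate entry and exit measurements for each gene, including the apparent negatives.

1. Measure entry using 1–2 mg/mL dextran for 1 minute, with each dish timed individually. This is the value to classify on. Fix weak signal with more dextran or better detection, and leave the time short.

2. Add pulses of 3, 5 and 10 minutes, all at the same interval after knockdown. Check that control uptake is roughly linear around the shortest pulse.

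3. Load cells for about 2 hours, wash, and chase without dextran, sampling frequently during the first 5 minutes. With a drug you would load untreated cells and add it at the chase. Knockdowns are already depleted during loading, so normalize each to its own starting signal. If you switch to FITC, neutralize with 30 mM ammonium chloride after fixation.

4. Take the initial fractional loss per minute as k, and make sure the entry pulse is below 0.2/k. For k = 0.2 per minute, the limit is 1 minute. Allow some margin, because long loading can underrepresent fast recycling.

5. Plot each knockdown-to-control ratio against pulse length. An early deficit that disappears, with slower efflux, marks a gene affecting both directions. Normal early uptake with low later signal points to a step after entry.

Make rescue constructs for the genes with reproducible 1-minute deficits. The evidence behind these timings comes from drugs in one cell line, so establish them in your control cells before repeating the whole panel.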